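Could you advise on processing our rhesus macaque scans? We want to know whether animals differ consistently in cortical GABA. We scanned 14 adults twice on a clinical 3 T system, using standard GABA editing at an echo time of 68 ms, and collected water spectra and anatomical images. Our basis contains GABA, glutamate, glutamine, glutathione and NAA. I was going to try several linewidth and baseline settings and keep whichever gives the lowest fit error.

Choose your settings by where the fitted GABA signal lies. Your basis has nothing for the macromolecules underlying the 3.0 ppm peak, or for any neighbouring feature at 3.2 ppm. Minimising error rewards stretching GABA across them, so an apparent difference between monkeys could reflect that neighbour.

1. For every candidate, plot the average spectrum with its separate components, baseline and residual.
2. Set aside settings that carry GABA over 3.2 ppm. Also set aside those that lift the baseline into the main peak, which probably underestimates it. Accept the larger residuals that remain.
3. Preferably, add a Gaussian macromolecule term at 3.0 ppm, scaled to two protons, with a full width at half maximum of 14 Hz. Hold the baseline stiff and report the term's sum with GABA as GABA+.
4. Plot again, because this term can also take up the neighbouring signal.

In a large cohort, you could also compare how well uncorrected, water-referenced estimates rise with grey matter fraction, but 14 animals are too few. This advice rests mainly on default fits in young adult humans, so use your plots to check that macaque spectra behave similarly.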